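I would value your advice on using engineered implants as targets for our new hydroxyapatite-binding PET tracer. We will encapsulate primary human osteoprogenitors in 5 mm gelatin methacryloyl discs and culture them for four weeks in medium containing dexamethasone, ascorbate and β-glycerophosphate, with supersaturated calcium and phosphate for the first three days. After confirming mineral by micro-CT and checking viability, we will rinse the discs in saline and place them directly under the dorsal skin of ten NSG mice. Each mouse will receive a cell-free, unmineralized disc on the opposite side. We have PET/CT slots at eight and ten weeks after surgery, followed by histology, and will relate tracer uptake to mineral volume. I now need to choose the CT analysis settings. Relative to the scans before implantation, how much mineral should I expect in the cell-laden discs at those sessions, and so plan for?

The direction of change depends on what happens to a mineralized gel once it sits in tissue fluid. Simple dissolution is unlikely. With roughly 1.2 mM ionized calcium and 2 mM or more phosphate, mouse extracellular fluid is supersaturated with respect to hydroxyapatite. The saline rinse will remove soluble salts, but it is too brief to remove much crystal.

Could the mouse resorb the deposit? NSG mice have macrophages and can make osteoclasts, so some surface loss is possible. Whether it stops at the surface over two months is beyond what these concentrations can tell us. The useful guide is the experimental evidence on mineralized osteoprogenitor gels under the skin, which is sparse but discouraging. Unless something like BMP-2 is supplied at surgery, mineral that is evident through the third week can disappear after roughly the fifth, for reasons that remain unclear. Nothing of that kind accompanies your discs, and even the culture supplements are left behind.

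I would therefore expect little or no mineral at eight and ten weeks. Both sides of each mouse could look blank, and you would be unable to judge whether the tracer works. Lowering the CT threshold would mostly add noise and soft tissue.

Reschedule so that both PET/CT sessions and the histology are finished within three weeks of surgery, and expect detectable mineral then without counting on any gain. Keep one threshold calibrated against a hydroxyapatite phantom. Because the timing may vary with donor and mineral load, scan a few pilot discs weekly for five weeks after implantation, comparing each with its starting mineral content, before you commit the ten mice.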